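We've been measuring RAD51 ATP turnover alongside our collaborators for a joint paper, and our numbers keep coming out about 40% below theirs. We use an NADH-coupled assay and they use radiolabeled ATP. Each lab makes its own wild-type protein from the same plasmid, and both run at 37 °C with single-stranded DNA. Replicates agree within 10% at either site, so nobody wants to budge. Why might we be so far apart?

My best bet is that you have different amounts of active protein in the tube. Bradford and A280 can easily disagree by this much, especially as RAD51 has no tryptophan and absorbs weakly, and preps also vary in active fraction. Tight replicates would reveal neither problem.

Next come reaction conditions, starting with each lab's DNA-to-protein ratio. On phage ssDNA, human RAD51's rate peaks near three nucleotides per protomer and then falls, so a large excess on your side could explain the gap. If the ratios differ, titrate DNA through that peak and both labs' values. Also compare magnesium, salt (including storage buffer), ATP and DNA type. Poly(dT), short oligos and phage DNA can give different rates, and your coupling reagents bring extra salt, sometimes ammonium sulfate.

The readout is third. Add a known amount of ADP to your mix and confirm a rapid absorbance drop of the expected size, which checks both coupling and path length. If you use plates, assuming 1 cm for a 0.6 cm path would produce exactly your gap. Doubling the coupling enzymes should leave the rate unchanged. Your collaborators should check their blank subtraction and fit several early time points.

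The quickest way to settle it is to swap aliquots and have both labs assay both preps with one recipe and DNA stock. Run the proteins on the same gel too. If the gap follows the prep, requantify, then repurify if it persists. If it follows the lab, calibrate the readouts. If it vanishes, it was the conditions.

For the paper, any remaining offset is reportable, with each lab's results normalized to its own wild type.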